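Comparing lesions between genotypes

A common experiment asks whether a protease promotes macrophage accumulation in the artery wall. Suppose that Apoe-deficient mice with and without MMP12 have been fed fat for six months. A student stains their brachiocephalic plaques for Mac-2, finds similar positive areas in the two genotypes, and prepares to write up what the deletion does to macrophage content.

These slides establish only Mac-2-positive area. The antibody detects galectin-3, which a dwindling share of macrophages display as plaques mature. MMP12 cleaves galectin-3, and deleting it can raise that share. If the share doubled while macrophages halved, staining would look unchanged.

Measure total content with CD68 instead. Co-stain three to five spare sections per mouse for CD68, galectin-3 and nuclei, and count throughout each plaque. Compare genotypes on two separate outcomes: the CD68 total, and the proportion of CD68-positive cells that also carry galectin-3.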